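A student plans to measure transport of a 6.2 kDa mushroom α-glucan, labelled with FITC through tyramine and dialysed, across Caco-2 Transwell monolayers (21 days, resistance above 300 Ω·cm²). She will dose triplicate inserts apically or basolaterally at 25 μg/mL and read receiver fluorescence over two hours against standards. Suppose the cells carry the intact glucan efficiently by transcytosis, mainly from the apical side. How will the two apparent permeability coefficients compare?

Let's put rough numbers on the board, assuming a 1.1 cm² insert with 0.5 mL above and 1.5 mL below. We have about 4 μM glucan, or 12.5 μg apically. An illustrative permeability of 10⁻⁶ cm/s delivers 0.2 μg in two hours, giving roughly 20 nM in the receiver. That is measurable with reasonable labelling and uses under 2% of the dose, so the gradient holds. The unequal volumes are accounted for when we convert concentration to amount.

Next we set transcytosis beside leakage. A molecule this size might pass between tight cells at roughly 10⁻⁸ to 10⁻⁷ cm/s, equally in both directions. A scarce receptor saturated at 4 μM could contribute no more than that, flattening the ratio. However, we have supposed efficient carriage, so saturation would limit the advantage without erasing it. Vesicles cross in tens of minutes, leaving time to measure a slope after the lag.

Could the fluorescence travel without the glucan? Brush-border glucosidases can trim α-glucans, but they work from non-reducing ends, whereas tyramine normally labels the reducing end. Small fluorescent fragments would require extensive digestion. Even 1% residual free dye crossing at 10⁻⁶ cm/s would add only 10⁻⁸ cm/s. Neither is likely to rival efficient transport, and size-exclusion analysis of receiver fluid could confirm that.

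We therefore expect apical-to-basolateral permeability to exceed basolateral-to-apical permeability, plausibly severalfold, giving an efflux ratio (basolateral-to-apical divided by apical-to-basolateral) clearly below one.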